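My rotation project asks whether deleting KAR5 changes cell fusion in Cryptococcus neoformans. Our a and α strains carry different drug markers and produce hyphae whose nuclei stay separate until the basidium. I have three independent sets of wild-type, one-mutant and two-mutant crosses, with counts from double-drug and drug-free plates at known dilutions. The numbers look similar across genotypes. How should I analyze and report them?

Convert every count to a frequency first, so that differences in the number of cells harvested do not pass for differences in mating. Correct for dilution and plated volume, then divide double-resistant colonies by total colonies. Within each independent set, divide each mutant frequency by the wild-type frequency.

A colony has to grow after the cells fuse, so such ratios can understate fusion when a mutation blocks a nuclear merger that normally happens early. That is a concern in C. deneoformans. Your strains keep their nuclei apart until the basidium, well after the stage that this assay samples. Their early products ordinarily grow without karyogamy, so the usual reading applies and you need no extra imaging on that account.

Plot all three ratios for each cross, keeping one-mutant and two-mutant crosses separate. Calculate a mean and confidence interval on the log ratios, treating independent matings as the replicates. If the ratios cluster around 1, report no detectable change in cell fusion, and state how large a reduction the interval still allows.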